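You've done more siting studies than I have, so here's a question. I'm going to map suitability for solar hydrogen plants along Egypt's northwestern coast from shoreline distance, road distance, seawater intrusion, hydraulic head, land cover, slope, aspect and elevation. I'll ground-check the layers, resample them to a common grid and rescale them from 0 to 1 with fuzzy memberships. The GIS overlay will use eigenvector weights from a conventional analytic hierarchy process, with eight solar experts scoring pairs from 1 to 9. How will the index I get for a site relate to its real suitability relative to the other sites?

A higher index should generally mean a more suitable site, as judged by your eight criteria and your experts' priorities. I'd trust it to separate good ground from middling and poor ground, and treat close scores as ties. A site at 0.8 should be a better candidate than one at 0.4, though that doesn't mean twice the hydrogen or half the cost.

My reasoning is that the index is a weighted sum of memberships. Your layers are ground-checked, aligned and on a common scale, so provided each membership runs in the right direction, improving any criterion raises the score. The weights decide how much one advantage offsets a weakness elsewhere.

That makes me wonder about the experts contradicting themselves, since each has 28 pairs to score. Could circular preferences scramble the ranking? They would have to be strong and widely shared, and conventional AHP checks for this through the consistency ratio, which comes from the same calculation as the weights. With eight criteria, the usual limit of 0.1 corresponds to a principal eigenvalue of about 9, against 8 for perfect consistency, and a matrix above it goes back for rescoring. Smaller slips get diluted, because each weight draws on many comparisons and taking the geometric mean across eight people smooths them further.

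How much could the remainder matter? As a rough example, moving 0.03 of weight from one criterion to another changes any site's index by at most 0.03, and usually by less. That could swap sites scoring 0.78 and 0.76, but it wouldn't reverse 0.8 and 0.6.

So I'd go ahead, report the consistency ratio with the weights, and take the highest-scoring areas as your shortlist for detailed feasibility work.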